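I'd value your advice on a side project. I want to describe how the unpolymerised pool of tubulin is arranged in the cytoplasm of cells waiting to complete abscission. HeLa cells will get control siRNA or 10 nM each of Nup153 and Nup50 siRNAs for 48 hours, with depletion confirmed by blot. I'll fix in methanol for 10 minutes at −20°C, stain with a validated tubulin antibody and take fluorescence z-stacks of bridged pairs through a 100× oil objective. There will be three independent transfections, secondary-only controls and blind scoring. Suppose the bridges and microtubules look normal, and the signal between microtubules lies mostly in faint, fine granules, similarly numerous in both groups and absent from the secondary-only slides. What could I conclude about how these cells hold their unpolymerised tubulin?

Your clean secondary-only slides and validated antibody make nonspecific staining an unlikely main source of the granules, so they may well contain tubulin. Neither control, though, tells you whether that tubulin was granular before fixation.

The larger concern is what methanol does to the very pool you want to describe. It dissolves membranes and precipitates proteins without cross-linking them. Microtubules survive well, but much of the soluble tubulin is lost during fixation and washing, and what remains can be deposited as fine clumps with other cytoplasmic proteins. Only a small retained fraction would be needed to produce faint granules, so an evenly dispersed pool could readily give exactly your images. Normal bridges show that the polymer was preserved, but say little about free dimers. Similar counts in both groups are also expected from a shared fixation artefact, and extraction could conceal a real difference between them.

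You could therefore report similar residual tubulin staining after methanol fixation, but you could not conclude that these cells hold unpolymerised tubulin in granules, or that Nup153 and Nup50 depletion leaves that pool unchanged. The likeliest explanation is a largely diffuse pool that was partly extracted and partly precipitated. To examine it, image living bridged pairs expressing fluorescent tubulin at low or endogenous levels, using photobleaching recovery or fluorescence correlation spectroscopy between microtubules to assess mobility. Compare these with cells fixed in formaldehyde plus a little glutaraldehyde before permeabilisation. If you also follow the same cells through methanol fixation, granules appearing only afterwards would identify the artefact directly.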